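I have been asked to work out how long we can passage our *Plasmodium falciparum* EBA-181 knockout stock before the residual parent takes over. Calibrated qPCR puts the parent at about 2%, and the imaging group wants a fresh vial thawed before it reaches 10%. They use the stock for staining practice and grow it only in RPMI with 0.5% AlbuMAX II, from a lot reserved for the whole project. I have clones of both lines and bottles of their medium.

The stock will spend its whole working life in the medium I would test it in. That settles the design.

An invasion-ligand knockout can look nearly neutral in AlbuMAX and lose badly in human serum. If I were being asked how much the gene matters to the parasite, I would adapt both lines to each medium and compete them in both. But my forecast concerns one lot of AlbuMAX, and a cost that appears in serum cannot act on cultures that never meet serum. One medium will do.

I will mix synchronized rings 1:1 in replicate wells, follow the imaging group's feeding routine, and sample at mixing and every cycle for seven cycles. For each well, I will regress ln[p/(1−p)] on cycle number, where p is the knockout fraction, using only quantifiable points. The cost s is minus the slope.

If s is positive, the parent rises from 2% to 10% in [ln(98/2) − ln(90/10)]/s cycles, or about 1.7/s. I will set the thawing schedule from the upper confidence limit of s.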